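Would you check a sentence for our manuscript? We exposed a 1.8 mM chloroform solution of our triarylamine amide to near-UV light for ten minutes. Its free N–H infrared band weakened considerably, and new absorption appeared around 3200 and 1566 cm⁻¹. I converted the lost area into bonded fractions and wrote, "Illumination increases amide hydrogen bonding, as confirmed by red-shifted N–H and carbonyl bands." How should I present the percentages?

Give the dark percentage as an estimate, and write "at most" before the illuminated percentage and the increase. Your new bands match oxidised species, so they do not confirm assembly. A few percent of radical cations can alter the spectra of several times as many molecules, apparently through mixed-valence association, which means subtracting the radical fraction will not help. The real increase could be zero. Withdraw the claim unless the stack bands near 3290 and 1655 cm⁻¹ outgrow a matched dark control and prompt scattering, or another structural measurement, agrees.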